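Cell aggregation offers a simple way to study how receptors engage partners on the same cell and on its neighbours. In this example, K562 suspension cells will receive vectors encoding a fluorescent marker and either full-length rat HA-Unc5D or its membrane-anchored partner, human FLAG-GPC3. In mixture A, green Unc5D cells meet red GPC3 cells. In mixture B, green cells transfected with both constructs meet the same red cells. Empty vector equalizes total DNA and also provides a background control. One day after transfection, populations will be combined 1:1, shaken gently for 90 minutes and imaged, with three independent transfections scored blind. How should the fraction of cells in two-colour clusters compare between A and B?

I start with what an Unc5D molecule can reach. In A, its only supplied partner is on a red cell, so binding builds mixed clusters. In B, it also has GPC3 beside it on its own membrane. A K562 cell has roughly 700 square micrometres of surface, and an illustrative 100,000 to a million GPC3 molecules within a 20 nm layer would give about 10 to 100 micromolar locally. That is ample for even a modest affinity, and the flexible attachment of GPC3 should allow binding on the same cell. These neighbours meet within seconds and have hours to associate before mixing, while red cells offer only brief collisions over 90 minutes. Free Unc5D should therefore become scarce wherever GPC3 is comparably abundant.

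Could co-expression instead keep Unc5D off the surface? That would also reduce aggregation. But adhesion needs only a small fraction of an overexpressed receptor population, so I would expect a severalfold loss to be necessary to mimic strong inhibition. Total DNA is matched, both proteins normally travel to the surface, and I see no particular reason for severe retention. A modest reduction is more plausible. Staining HA and FLAG on unpermeabilised cells would confirm that interpretation.

I also wonder whether GPC3 could run short in some green cells. Co-transfected plasmids usually enter the same cells, but their expression ratios vary, so a minority will retain free Unc5D. Those cells can bind red cells or GPC3 on other green cells. They should leave some residual clustering, but would have to dominate the population to erase the difference.

I expect a clearly smaller fraction of cells in two-colour clusters in B than in A, with A well above the empty-vector background and B falling towards it. The likeliest reason is that GPC3 occupies Unc5D in cis and competes with binding in trans to the red cells.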